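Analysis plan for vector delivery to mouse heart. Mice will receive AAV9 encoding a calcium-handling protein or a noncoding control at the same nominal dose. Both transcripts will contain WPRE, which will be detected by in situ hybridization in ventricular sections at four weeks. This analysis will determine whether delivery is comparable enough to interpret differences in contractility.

Staining density will require validation first. In rat midbrain, null self-complementary AAV5-CBh yields weaker WPRE signal than its α-synuclein counterpart despite a 50% higher dose. Neither the cause nor its relevance to heart is established.

We will match stocks by droplet digital PCR, map ventricular spread, and compare staining with tissue vector DNA in a few mice per vector. Agreement between groups on both measures will permit density comparisons at that time point. Lower control DNA will prompt lot and injection checks. If DNA is equal but control staining is weaker, we will maintain dosing and exclude density as a delivery measure.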